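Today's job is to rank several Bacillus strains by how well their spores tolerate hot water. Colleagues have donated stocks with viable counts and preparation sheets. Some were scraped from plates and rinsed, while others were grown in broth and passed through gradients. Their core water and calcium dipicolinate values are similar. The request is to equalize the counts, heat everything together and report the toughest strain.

If I use these tubes as they are, I may end up ranking my colleagues' washing habits. Even within one harvest, rinsed spores outlast purified spores in wet heat, most noticeably when they come from plates. Similar core measurements do not exclude that difference.

I will therefore regrow every strain in one format, with at least two independent harvests, and clean them all identically. Microscopy and supernatant protein will tell me whether the cleanup was comparable. I will also keep counts, cold storage and preheating alike. Simply sonicating the donated stocks would not do, since breaking clumps may leave the difference intact.

Next I will plate samples over time at one temperature in one liquid, plot the log surviving fraction and compare the times needed to reach the same reduction. I will quote D-values only for straight curves.

My ranking will state the purity used. If anyone wants a treatment time for rinsed spores, I will measure it on rinsed spores, because the sparse evidence offers no general correction.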